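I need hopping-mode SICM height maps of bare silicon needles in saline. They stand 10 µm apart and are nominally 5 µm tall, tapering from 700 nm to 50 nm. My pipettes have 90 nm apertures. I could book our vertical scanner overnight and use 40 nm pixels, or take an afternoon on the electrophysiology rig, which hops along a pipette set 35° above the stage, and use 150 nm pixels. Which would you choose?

Start with how the surface is oriented to the direction of approach. An ion conductance probe records a height only when something cuts its current to the setpoint. A face running alongside the probe probably cuts it too little, however densely you sample.

On the vertical scanner, your walls would be less than 4° from the pipette's path, leaving an apex narrower than the aperture as the only surface facing it. Finer pixels improve the chance of catching that apex, but add no sensitivity to the walls. You could spend the night mapping the floor, with errors as large as the whole 5 µm.

Take the electrophysiology rig. Needles like these can disappear from vertical scans instead of looking broadened, and tilting the approach toward their sides can bring them back. At 35°, set hops above H/sin θ, about 8.7 µm, and expect a 7 µm shadow behind each needle. The raw profiles will resemble steps. Correct the slope and calculate height as w sin θ + u cos θ, where w points back along the pipette and u is perpendicular and upward. No critical angle has been established, so try a known array first, and inspect it for damage afterward.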